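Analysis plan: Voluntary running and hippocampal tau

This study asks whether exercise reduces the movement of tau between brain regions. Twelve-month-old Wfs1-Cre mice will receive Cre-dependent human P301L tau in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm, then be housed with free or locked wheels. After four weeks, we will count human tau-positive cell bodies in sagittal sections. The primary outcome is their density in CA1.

Housing groups will be compared within injection depth, because the driver alone does not determine tau's destination. DV −3.3 mm favors CA1 selectively, while DV −3.7 mm shifts spread to the dentate gyrus and weakens CA1 labeling. Deeper injections in runners could thus mimic protection.

We will target −3.3, count both subfields, and have placements scored blind to housing and hippocampal signal. Ventral cases will be reported separately. These depths have limited support and may differ in older mice, so a Cre-dependent reporter pilot will first check axon destinations at each.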